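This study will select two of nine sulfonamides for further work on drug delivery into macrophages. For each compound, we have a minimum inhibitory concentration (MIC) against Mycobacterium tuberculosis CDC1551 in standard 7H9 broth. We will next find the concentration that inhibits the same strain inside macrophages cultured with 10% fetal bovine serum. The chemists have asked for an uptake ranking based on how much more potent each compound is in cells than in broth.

The broth baseline will be remeasured before any ranking. CDC1551 has a defective B12-dependent methionine synthase, MetH, and vitamin B12 represses its backup, MetE. Host cells appear to supply B12, which 7H9 lacks. The inferred trapping of methylfolate sharply increases sulfonamide potency, so our calculation could credit uptake for a change in the bacterium.

We will determine each MIC without supplements, with B12, and with B12 plus 1 mM L-methionine, in both CDC1551 and MetH-intact H37Rv. Cyanocobalamin will start at 1 µM, protected from light, and increase until MICs stabilize. Conditions whose drug-free controls fail to grow will be excluded.

Sensitization will be calculated as MIC without B12 divided by MIC with B12. A large ratio confined to CDC1551 will implicate MetH, and persistence with methionine will argue against simple starvation.

Cellular potency, from colony counts at 0 and 72 hours in treated and untreated macrophages, will then be compared with the B12-supplemented MIC. Any remaining advantage will only suggest uptake, pending direct measurement. Selected compounds must also inhibit intracellular H37Rv.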